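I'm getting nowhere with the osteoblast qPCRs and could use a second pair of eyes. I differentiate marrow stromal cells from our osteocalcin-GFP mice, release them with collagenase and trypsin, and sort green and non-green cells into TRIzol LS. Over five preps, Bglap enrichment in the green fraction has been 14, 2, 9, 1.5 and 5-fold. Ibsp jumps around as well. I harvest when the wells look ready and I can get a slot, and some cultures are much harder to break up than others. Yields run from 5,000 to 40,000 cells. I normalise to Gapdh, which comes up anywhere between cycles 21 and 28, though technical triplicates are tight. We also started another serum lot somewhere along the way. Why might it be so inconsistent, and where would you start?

My best bet is that you're harvesting at different stages. Bglap rises steeply with mineralisation, and mature cultures trap the best osteoblasts in matrix, so you sort a different population each time. Fix the seeding density, harvest day (try day 14) and serum lot. Use sequential collagenase digests with an EDTA step, then check the well for leftover green cells.

Next comes RNA input, since cell number explains only about three of your seven Gapdh cycles. Sort 10,000 cells per fraction, keep TRIzol LS at three volumes to one, add GlycoBlue, and include Hprt and Tbp as references.

First, though, run GFP on your existing cDNA and line up enrichment against harvest day, serum and Gapdh Ct. Poor GFP enrichment implicates the sort, while failures only at late Cts implicate RNA recovery. If only early harvests fail, GFP might be trailing osteocalcin, leaving expressing cells in the non-green fraction. Co-stain for both on that day, and harvest later if they disagree.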